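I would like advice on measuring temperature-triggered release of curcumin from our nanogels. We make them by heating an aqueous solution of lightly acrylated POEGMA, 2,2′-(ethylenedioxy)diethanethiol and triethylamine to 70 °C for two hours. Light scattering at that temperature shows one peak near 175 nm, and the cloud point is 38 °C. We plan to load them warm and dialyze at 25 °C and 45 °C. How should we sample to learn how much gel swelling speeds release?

Change the preparation before collecting release curves. Your route can give small aggregates that are barely crosslinked, so release at 25 °C could reflect the carrier dissolving. The likely cause, though it has not been measured directly, is that collapsing chains leave the small reagents in the water.

1. Determine the acrylate content by NMR, and allow 0.5 mol of dithiol per mole of acrylate.
2. Put the polymer at 0.5 mg/mL, the dithiol and catalytic triethylamine into the same THF solution. This matters most, because they need to precipitate together.
3. Without delay, drip it into three volumes of vigorously stirred, salt-free water at 70 °C. Maintain that temperature for two hours, venting the THF in a fume hood.
4. Compare diameter and scattering intensity at 45 °C, 25 °C and 45 °C again. Proceed if swelling is reversible. If the signal disappears, recheck the acrylates and retune the dithiol and catalyst.

Then purify and load the verified gels. Sample frequently at first and less often later, with free-curcumin controls at both temperatures to reveal the membrane's own delay.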